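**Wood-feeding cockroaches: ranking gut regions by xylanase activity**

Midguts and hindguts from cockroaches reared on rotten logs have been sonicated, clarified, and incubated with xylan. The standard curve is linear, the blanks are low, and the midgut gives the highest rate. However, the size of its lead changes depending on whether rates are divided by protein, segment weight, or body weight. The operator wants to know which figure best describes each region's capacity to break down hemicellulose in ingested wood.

Reporting any of these figures now would credit the midgut with enzyme that may never meet the wood. Sonication releases activity from the epithelium, which in life is separated from food particles by the peritrophic membrane. Hindgut activity tends to be in the contents already, so the error can favor the midgut severalfold. No choice of denominator removes it.

**Remedy:** Repeat the dissection and collect the contents before anything is disrupted.

1. Record body mass, then place the midgut and the anterior and posterior hindgut in separate dishes, each holding about 100 µL of cold buffer matched to luminal pH.
2. Open each segment and the midgut's membrane lengthwise. Rinse the food out, leaving the lining unscraped.
3. Collect the liquid with all the wood, move the wall to a different tube, and sonicate each.
4. Centrifuge for 10 minutes at 20,000 × g and 4°C, keeping the supernatants.
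5. Wash each pellet with protease inhibitor solution, treat it with mild lysis detergent for 10 minutes on ice, and clarify. Skipping this can cost about half the anterior hindgut's luminal activity.
6. Run both extracts on xylan at the region's pH, with matched blanks.
7. Calculate (µmol reducing sugar per minute) × (extract volume / assayed volume) / (grams of insect sampled). Sum the extracts, then the hindgut parts, and compare luminal totals within replicates. List walls and single compartments separately.

**Verification:** Contents and wall together should roughly match intact segments from additional cockroaches. A deficit suggests material was lost in handling. Also work out the fraction of each region's activity that is luminal. Similar fractions mean that the original ranking stands.

**Caution:** The evidence for this distortion is narrow, and in at least one termite most midgut cellulase is luminal. Let your own fractions decide whether it affects your cockroaches.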